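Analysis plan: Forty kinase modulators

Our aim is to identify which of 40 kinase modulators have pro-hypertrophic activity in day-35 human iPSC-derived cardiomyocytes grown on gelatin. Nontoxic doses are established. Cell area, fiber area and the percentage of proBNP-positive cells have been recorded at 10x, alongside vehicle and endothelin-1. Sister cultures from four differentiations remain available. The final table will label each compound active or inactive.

Transcripts will determine every label, because morphology and proBNP staining can both miss two- to fivefold gene induction in these cells. After 24 serum-free hours of treatment, we will measure NPPA and NPPB by qPCR for all 40 compounds, whatever their images show, normalizing to ACTB and 18S. Controls will be endothelin-1 and the moderate agonist bryostatin-1 (10 nM). "Inactive" requires that both controls respond and that both genes' upper confidence limits, across differentiations, stay under a threshold drawn from vehicle variation. Uncertain compounds will be retested. "Active" will not imply enlargement.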